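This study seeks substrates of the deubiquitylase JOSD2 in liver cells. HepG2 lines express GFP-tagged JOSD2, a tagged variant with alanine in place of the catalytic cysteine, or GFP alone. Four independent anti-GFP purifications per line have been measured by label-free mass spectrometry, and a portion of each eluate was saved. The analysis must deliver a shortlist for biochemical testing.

The customary analysis requires enrichment in mutant over wild type, which discards any substrate that the mutant fails to bind. That failure is possible because the alanine substitution can leave the enzyme holding free ubiquitin, probably obstructing its active site.

**Selection.** Each JOSD2 bait will be tested separately against GFP. A protein enriched at least twofold at a 5% false discovery rate with either bait will enter the shortlist.

**Annotation.** We will calculate log2(mutant/wild type) after dividing intensities by bait abundance. Positive values suggest trapping, negative values suggest a need for an intact or vacant active site, and values near zero exclude nothing. Proteins reproducibly detected only with wild type will be retained even though their ratio cannot be calculated.

**Priority.** Evidence for substrate loss is qualitative and comes from a single enzyme, so saved eluates will be blotted for ubiquitin. Strong mutant-specific bands at 8–17 kDa will favour wild-type-only binders, while a high-molecular-weight smear will support trapping. Substrate assignment will require separate binding and catalysis tests.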